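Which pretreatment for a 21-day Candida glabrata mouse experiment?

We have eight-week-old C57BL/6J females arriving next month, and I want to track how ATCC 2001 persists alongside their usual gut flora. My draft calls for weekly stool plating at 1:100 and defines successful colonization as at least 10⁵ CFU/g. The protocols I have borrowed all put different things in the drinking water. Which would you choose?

Use plain water and standard chow from arrival, and run a wild-type pilot across several filter-top cages. Antibiotics boost yeast counts by disturbing the very flora you want to keep.

Drop your threshold too. Untreated carriage is around 10³ CFU/g in the cecum, a hundredth of your cutoff. It isn't guaranteed, either. Support for three-week persistence comes from a single facility, while in other hands the yeast can vanish in 2–6 days. Nobody knows why, and using ATCC 2001 doesn't settle it.

Gavage 10⁸ cells once, housing saline controls separately. Sample stool about twice weekly and take the cecum on day 21. Plate undiluted homogenate on chromogenic agar, since 1:100 plates will usually be blank. With 50 mg in 1 mL and 0.1 mL plated, each colony represents 200 CFU/g.

Go ahead if most mice level off and are still positive on day 21, with clean controls. If not, check inoculum viability and your detection limit. Should clearance prove real, consider 1 mg/mL ampicillin in the water, at the cost of an altered flora.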